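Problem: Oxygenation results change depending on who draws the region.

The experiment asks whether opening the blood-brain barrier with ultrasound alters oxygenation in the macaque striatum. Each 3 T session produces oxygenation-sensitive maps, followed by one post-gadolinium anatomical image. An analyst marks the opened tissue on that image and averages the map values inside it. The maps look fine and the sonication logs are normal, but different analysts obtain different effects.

**Likely cause:** The image used for the mask may be ambiguous. On MPRAGE, mildly enhancing gray matter resembles neighboring tissue and gets left out. Changing to FLASH removes much of that tissue contrast, but vessels stay bright and can enter the mask, contaminating the oxygenation average.

**Main fix:** Draw on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE). Blood in motion loses signal during the readout, so gadolinium lodged in tissue is easier to identify.

1. Finish the oxygenation maps, susceptibility scans and registration MPRAGE before any contrast is given.
2. Enter TR 700 ms, TE approximately 6.4 ms, a 128 × 128 × 96 mm field of view and 0.5 mm isotropic voxels. A 15-channel knee coil is suitable, with a transverse slab, right-to-left phase encoding and prescan normalization.
3. Leave bandwidth, flip-angle schedule and echo train length at the manufacturer's T1 defaults. Cut the train if test images smear the foci, and increase averaging if they are grainy.
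4. Administer 0.1 mmol/kg gadolinium, or 0.2 mL/kg at 0.5 M. Dosing around 2.5 hours after ultrasound still shows openings. Select the wait before imaging from serial pilot scans, and reproduce both timings thereafter.
5. Align SPACE with the anatomy and segment the full beam path, since the skull can split an opening and caudate exposures often involve the putamen.
6. Review each focus in three planes to remove slow veins and choroid plexus. Require dark major vessels and no matching foci contralaterally, then transfer the mask to the maps.

**Verify locally:** The evidence is limited, and labs have had mixed success. The preference over FLASH is reasoned from blood suppression. Initially, collect post-contrast gradient echo too, alternate which runs first, and compare contrast-to-noise as (target mean − mirrored mean) / noise standard deviation.

**If SPACE is unavailable:** Use FLASH with pre-contrast subtraction and a vessel mask.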